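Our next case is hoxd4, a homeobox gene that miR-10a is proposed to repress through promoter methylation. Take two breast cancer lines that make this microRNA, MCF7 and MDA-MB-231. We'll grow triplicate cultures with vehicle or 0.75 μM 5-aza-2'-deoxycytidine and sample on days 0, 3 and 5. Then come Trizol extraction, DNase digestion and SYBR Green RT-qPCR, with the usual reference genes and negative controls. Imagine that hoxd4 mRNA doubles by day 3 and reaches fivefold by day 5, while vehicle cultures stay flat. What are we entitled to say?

I'll start with what the drug does. It enters DNA during replication and traps methyltransferases, so methylation is lost over successive divisions. A rise that builds from day 3 to day 5 fits that mechanism.

Could the handling manufacture the rise? The solvent, serum, plastic and medium changes are shared with the vehicle cultures, which stay flat. The drug decays in medium, but that would weaken its effect. Trizol can carry over DNA, and SYBR Green reports any double-stranded product, but DNase and the negative controls cover genomic DNA and primer dimers. Losses during digestion or reverse transcription should affect both arms similarly. The reference genes could drift as treated cells slow down, yet they would have to fall fivefold together, about 2.3 cycles at equal RNA input. That is unlikely and would be conspicuous, so I accept the induction as real.

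What else does the drug do? It demethylates across the genome, and the trapped enzymes provoke a DNA damage response. It could therefore awaken an activator of hoxd4 or change miR-10a itself. A loss of miR-10a seems a weak explanation, since demethylation would more likely raise it, which on the proposed model would oppose the induction. Other indirect effects could contribute a severalfold change, however, and the time course cannot separate them from local demethylation. They limit how precisely I can locate the cause, although HOX loci are often methylated in cancer cells and local relief is a reasonable reading.

I would say that 5-aza-2'-deoxycytidine progressively raises hoxd4 mRNA, to fivefold by day 5, consistent with DNA methylation restraining its expression directly or indirectly. Placing the effect at the promoter would take bisulfite analysis, and assigning it to miR-10a would take blocking the microRNA and measuring both methylation and expression.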